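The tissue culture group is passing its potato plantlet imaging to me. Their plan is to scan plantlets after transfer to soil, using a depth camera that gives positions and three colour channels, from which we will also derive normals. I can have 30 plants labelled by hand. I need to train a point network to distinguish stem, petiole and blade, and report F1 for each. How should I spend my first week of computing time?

A quick result could wrongly blame weak stem scores on a shortage of labels. I could add a trace of coordinate noise to mimic the camera, see no change, and decide that jitter has nothing to offer. In small sets of young tomato clouds with 45 colour channels and normals, light jitter does almost nothing for PointNet++, yet jitter of 4-11% of height raises stem and leaf stalk F1 by about 0.15 over no augmentation. It does so even when most organs are unrecognisable from their positions.

Whether this carries over to potato and three-channel colour is unsettled, so I'll give heavy jitter a place in the search without budgeting for the same gain.

First, I'll assign whole plantlets to training, validation and test sets, so that the plants I choose settings on aren't those I report on.

Second, I'll centre every cloud and scale its height to run from 0 to 1. A standard deviation of 0.08 then means 4 mm on a 5 cm plantlet.

Third, I'll leave my usual resampling and early stopping on, because I need to know what jitter adds to the pipeline I would really use.

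Fourth, I'll add independent Gaussian noise to each training point's coordinates at σ = 0, 0.01 and 0.08. Validation and test clouds get none. Including 0.08 is the step that matters most, however bad those plants look.

Fifth, I'll run five seeds per setting and record the mean and spread of validation stem F1. I expect 0.01 to land close to zero jitter, leaving 0.08 as the informative comparison.

That makes fifteen runs to book this week. If 0.08 leads by more than the spread between seeds, I'll refine around it and confirm on the untouched plantlets. Otherwise I'll try 0.02-0.04, and keep jitter light only when that fails too.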